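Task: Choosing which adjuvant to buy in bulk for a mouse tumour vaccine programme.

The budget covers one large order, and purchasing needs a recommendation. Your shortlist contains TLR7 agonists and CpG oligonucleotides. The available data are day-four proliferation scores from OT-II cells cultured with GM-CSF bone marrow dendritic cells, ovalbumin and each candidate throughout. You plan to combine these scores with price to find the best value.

Before costing: Those scores cannot stand in for potency. They mix stimulation with suppression by two agonist-induced mediators, PGE2 and nitric oxide, so a useful adjuvant can score below antigen alone.

Action: Rerun the shortlist and controls with solvent, L-NMMA (40 μM), indomethacin (10 μM) and both, present from plating. Do not economise by dropping indomethacin, because NO blockade recovers little until cyclooxygenase is also inhibited. At four days, measure proliferation, CD4 death, nitrite and PGE2. Calculate candidate-plus-antigen response ÷ antigen-only response separately for each arm.

Decision: Use the combined-inhibitor ratio to establish that a candidate stimulates. Use the solvent ratio, death and mediator levels to judge how much it suppresses. Buying on the rescued ratio alone risks choosing a compound that excels only when its suppression is masked. Keep candidates with mild suppression and low mediator output in contention, even if their rescued ratios are smaller.

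The predictive value of low suppression is not well established. Pilot the finalists in mice without inhibitors, count antigen-specific T cells at about day eleven, and weigh price against that expansion.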